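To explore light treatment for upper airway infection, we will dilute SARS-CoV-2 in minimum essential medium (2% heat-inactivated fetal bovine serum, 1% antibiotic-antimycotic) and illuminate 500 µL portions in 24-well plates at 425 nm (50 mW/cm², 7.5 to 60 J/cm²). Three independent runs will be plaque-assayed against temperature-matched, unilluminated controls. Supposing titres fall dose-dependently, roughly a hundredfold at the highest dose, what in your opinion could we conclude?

Your dark controls match the medium, temperature and time, up to 20 minutes, so heating and spontaneous decay should cancel. What doesn't cancel is the medium's photochemistry, which happens only in illuminated wells. MEM contains riboflavin, which absorbs well at 425 nm and generates singlet oxygen and, with tryptophan and tyrosine, peroxide and other oxidants. These can damage the viral envelope and proteins.

That could account for much of your effect. Viral protein and RNA barely absorb at this wavelength, so the surrounding liquid is the likeliest absorber. Riboflavin is dilute, but each molecule can cycle repeatedly, and 2% serum cannot be relied on to quench the products. Airway fluid has different sensitisers, along with mucus and antioxidants, so the dose response needn't transfer.

You could conclude that 425 nm light reduces infectivity about a hundredfold at 60 J/cm² in this medium, probably with substantial help from the medium itself. You couldn't conclude that light inactivates the virus directly or would work comparably in the airway. Repeat with virus exchanged into a sensitiser-free buffer, with and without added riboflavin, and in airway mucus. I would expect weaker inactivation in plain buffer. Adding virus to pre-illuminated medium also helps, but detects only long-lived oxidants.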